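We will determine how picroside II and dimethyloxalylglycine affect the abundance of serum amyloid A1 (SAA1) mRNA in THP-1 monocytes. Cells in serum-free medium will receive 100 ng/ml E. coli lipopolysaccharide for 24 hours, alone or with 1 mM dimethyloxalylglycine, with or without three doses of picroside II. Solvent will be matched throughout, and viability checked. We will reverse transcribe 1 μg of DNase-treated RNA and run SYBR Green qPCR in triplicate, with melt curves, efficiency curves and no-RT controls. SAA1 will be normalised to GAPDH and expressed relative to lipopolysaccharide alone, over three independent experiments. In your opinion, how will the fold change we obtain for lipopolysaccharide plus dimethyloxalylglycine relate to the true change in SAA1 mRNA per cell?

Relative qPCR reports the fold change in SAA1 divided by the fold change in the reference transcript. It reflects the change per cell only if GAPDH mRNA per cell stays constant.

That is unlikely here. Dimethyloxalylglycine inhibits the prolyl hydroxylases that mark HIF-1α for degradation, and GAPDH is a HIF-1 target gene. A dose of 1 mM for 24 hours is ample to induce the glycolytic genes. Lipopolysaccharide may also affect GAPDH, but it is present in both conditions, whereas the additional induction by dimethyloxalylglycine falls on only one side of the comparison.

Your fold change will therefore probably be lower than the true one. If GAPDH rose twofold, a plausible but rough figure, a true doubling of SAA1 would appear as no change, and unchanged SAA1 would appear halved. Should picroside II dampen HIF signalling, it could also appear to raise SAA1 simply by lowering GAPDH. Melt curves, efficiency curves and no-RT controls would all look normal, and repetition would reproduce the bias.

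Normalise instead to the geometric mean of two or three references outside glycolysis, such as TBP, RPLP0 and B2M, after confirming their stability across your treatments. Since RNA input is fixed, a consistent fall in raw GAPDH Cq would reveal the induction, with one cycle representing about twofold. For a strictly per-cell value, add an external RNA standard to a counted number of cells before extraction.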